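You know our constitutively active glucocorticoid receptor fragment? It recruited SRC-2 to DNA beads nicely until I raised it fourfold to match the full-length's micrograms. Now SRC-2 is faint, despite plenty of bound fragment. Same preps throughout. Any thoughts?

You've probably overshot. Matching micrograms gives you more moles of the smaller fragment, and recruitment can fall even before the DNA is full. Fragment that is free, or leaches off after washing, may soak up limited SRC-2 in solution. Crowding or aggregation on the beads is the next possibility, followed by extra salt from the protein stock.

Go back to the original amount. Even matching moles can overshoot, so titrate each protein through the whole pulldown and use its lowest input giving near-maximal recovery, ideally of another shared coactivator. Compare SRC-2 both in total and per retained receptor, using a shared tag or epitope.

To check, run half, one, two and four times the original dose with storage buffer equalized, washing well before adding SRC-2 or extract, and blot beads and supernatants. Rescue by washing, or fragment appearing in the supernatant, points to competition. If it all stays bound and SRC-2 is still faint, spin the stock and use more DNA beads.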